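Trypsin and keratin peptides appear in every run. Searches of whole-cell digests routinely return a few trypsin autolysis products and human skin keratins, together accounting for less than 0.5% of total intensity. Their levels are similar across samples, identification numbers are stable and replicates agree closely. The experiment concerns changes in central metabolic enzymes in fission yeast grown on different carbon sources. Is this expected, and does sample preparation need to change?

Yes, this is expected, and your sample preparation does not need to change. Trypsin digests itself to a small extent, and a little keratin from skin and dust reaches almost every sample. At less than 0.5% of total intensity, with stable identifications and closely agreeing replicates, these are clean digests.

Neither contaminant should affect your comparison. They take up very little instrument time at this level, and central metabolic enzymes in fission yeast are generally abundant and quantified from many peptides, so an occasional coeluting contaminant makes little difference.

Routine handling during analysis is enough:

- Keep a common contaminant database in the search alongside the S. pombe proteome, so that these spectra are assigned correctly.
- Remove the trypsin and keratin entries before normalisation and statistical testing.
- Glance at what else the contaminant filter removes. Some lists include budding yeast enolase and alcohol dehydrogenase because they are used as standards, and conserved peptides shared with your enzymes could be flagged. If you do not spike those standards, you can delete them from the list.

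It is useful to record the contaminant percentage for each batch, since you now have a good baseline. A jump in keratin to several percent would suggest dust or a contaminated reagent, while unusually prominent trypsin in one sample often means that less yeast protein went into that digest. The autolysis peptides also provide a free check on mass accuracy and retention time across runs.

Carry on with the carbon source comparison using the same protocol, which will keep new samples comparable with those you have already run.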